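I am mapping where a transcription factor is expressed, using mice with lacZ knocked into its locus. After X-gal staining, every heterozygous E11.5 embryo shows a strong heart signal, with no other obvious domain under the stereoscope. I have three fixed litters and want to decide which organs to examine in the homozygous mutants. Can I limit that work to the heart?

Most people would choose organs from the intact embryos, but that view can miss a positive liver however tidy it looks. The likely cause is the liver's natural colour and its position right under the heart. Your cardiac signal makes this line a priority for histology. Ask your facility explicitly for xylene-free embedding, because xylene can wash out the X-gal precipitate. Have several embryos cut at 5 µm across both organs, confirm that the heart stayed blue, and inspect liver cells, including erythroblasts, without counterstain. Only then consider dropping the liver.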